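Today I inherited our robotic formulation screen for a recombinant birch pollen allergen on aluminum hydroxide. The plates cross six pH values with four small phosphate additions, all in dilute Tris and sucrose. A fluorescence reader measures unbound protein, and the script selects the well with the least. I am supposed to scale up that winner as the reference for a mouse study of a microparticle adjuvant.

Every well is low in salt, and the script scores only binding. Alum can adsorb almost completely under those conditions yet immunize poorly, which would favor the microparticles. I will add a candidate with final concentrations of 140 mM NaCl, 5 mM Tris and 2% sucrose at pH 8, then recheck adsorption and epitopes. Since the salt benefit may not extend to this protein, I will compare it with the robot's pick in mice, using fixed aluminum and three antigen doses spanning a hundredfold range. Antibody responses will decide the reference.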